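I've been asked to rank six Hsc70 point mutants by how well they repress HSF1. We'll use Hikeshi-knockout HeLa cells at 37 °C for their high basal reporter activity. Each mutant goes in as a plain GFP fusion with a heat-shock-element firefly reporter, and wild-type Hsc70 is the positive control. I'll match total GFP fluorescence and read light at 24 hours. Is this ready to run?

Total fluorescence tells me how much protein there is, but these proteins work on the far side of a boundary. If the cell can't carry them across, even a perfect one will look dead. I'm reminded of leaf cells kept in darkness, where a protein bound for the chloroplast's internal membranes can stall in the surrounding fluid, probably because insertion needs a light-driven proton gradient.

My equivalent of darkness is the knockout. Hikeshi imports Hsc70, so my fusions will mostly sit outside the nucleus, away from HSF1. Worse, untargeted Hsc70 is known to raise this reporter's output in these cells. The reason is unproven, but it may preserve firefly luciferase, a client that shares the cytoplasm with it. I could end up ranking luciferase protection, with my best repressor in last place.

So it isn't ready, and more DNA won't make up for absent Hikeshi. I'll add a classical nuclear localization signal to all seven constructs and image them. Before ranking anything, I want the targeted wild type to lower the light dose-dependently, with untargeted and export-tagged versions alongside. I'll normalize each construct and dose to the same firefly enzyme driven constitutively in parallel wells, then confirm the repressors by qPCR of HSPA1A and DNAJB1.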